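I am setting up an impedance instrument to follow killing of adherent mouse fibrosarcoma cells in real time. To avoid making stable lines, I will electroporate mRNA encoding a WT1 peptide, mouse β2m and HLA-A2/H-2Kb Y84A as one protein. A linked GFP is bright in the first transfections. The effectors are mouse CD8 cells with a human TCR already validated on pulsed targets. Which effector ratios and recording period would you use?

The detail that stands out is mouse β2m fused to a Y84A chimeric heavy chain. That protein can fail to activate a working TCR, and delivering it as mRNA does not alter its design. GFP reports translation, so bright cells could still give curves identical to controls. A disulfide trap with mouse β2m carries the same risk.

Remake the template so that it encodes, in succession, the human β2m signal peptide, WT1 epitope, a 15-residue glycine-serine linker with no cysteine, mature human β2m, a 20-residue glycine-serine linker and the membrane-bound chimera. Mature position 84 should be tyrosine, and position 74 should be leucine. Nobody can yet tell you which difference is decisive, and success with WT1 must be checked.

Prepare an irrelevant-epitope transcript too, and follow surface human β2m over time, because expression will fade. Try ratios of 1:1, 3:1 and 10:1 over 24 hours, including pulsed cells bearing untethered A2/Kb. Confirm impedance changes by measuring IFN-γ in undiluted medium. If only the pulsed wells respond, alter β2m species and groove substitutions independently before tuning the instrument.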